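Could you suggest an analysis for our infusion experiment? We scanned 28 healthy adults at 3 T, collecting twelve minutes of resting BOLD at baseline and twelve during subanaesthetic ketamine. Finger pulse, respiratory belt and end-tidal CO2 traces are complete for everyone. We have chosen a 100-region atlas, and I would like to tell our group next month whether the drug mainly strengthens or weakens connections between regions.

A quick analysis could announce that ketamine strengthens connections when that direction depends on the cleaning. Physiological or tissue regression tends to give increases, whereas removing noise found by independent component analysis (ICA) tends to give decreases. Your traces, however complete, cannot capture every spatially structured artefact.

1. Decompose each run with spatial ICA, label noise with FIX, and inspect the labels in both states.
2. Regress out simultaneously the noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and CO2. High-pass data and regressors identically at 0.01 Hz.
3. Keeping motion throughout, repeat with only physiology, only white matter and cerebrospinal fluid, and only ICA.
4. Phase-randomise each ICA and physiological regressor until |r| with its original is below 0.1, and add these to the tissue model. If increases persist, regressor count does not explain a reversal.
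5. Test atanh(r_drug) − atanh(r_baseline) with false discovery rate correction, tabulate signs and overlap, and cross-check with network dual regression.

Lead with the combined model, but show your group every version, because ICA may also discard neural signal.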